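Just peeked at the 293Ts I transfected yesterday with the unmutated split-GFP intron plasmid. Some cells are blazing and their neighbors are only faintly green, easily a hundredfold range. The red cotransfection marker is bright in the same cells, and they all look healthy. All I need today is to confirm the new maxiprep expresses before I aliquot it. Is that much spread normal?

Yes, a hundredfold spread is completely normal for transiently transfected 293Ts. Neighboring cells get very different amounts of plasmid into their nuclei, and cotransfected plasmids tend to travel together, which is why your brightest green cells are also bright red.

Your maxiprep expresses, so go ahead and aliquot it. Mix it first, make aliquots sized for a few experiments, label them with the concentration and prep date, and store them at -20 °C. If the plate is still out, snap a picture and note the exposure as a reference for your next prep.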